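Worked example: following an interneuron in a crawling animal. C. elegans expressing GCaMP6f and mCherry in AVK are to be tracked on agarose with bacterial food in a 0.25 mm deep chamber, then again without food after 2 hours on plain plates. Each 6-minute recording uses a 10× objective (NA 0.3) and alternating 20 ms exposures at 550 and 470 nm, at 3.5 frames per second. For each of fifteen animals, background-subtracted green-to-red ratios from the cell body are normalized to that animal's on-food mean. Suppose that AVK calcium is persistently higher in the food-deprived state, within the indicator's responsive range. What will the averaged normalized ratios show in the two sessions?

Your signal starts as calcium in the AVK cell body, which brightens GCaMP6f while leaving mCherry essentially unchanged. The indicator does not adapt to sustained calcium, so a persistent rise within its range stays visible. Dividing by red largely removes differences in expression, focus and light collection, and using the same on-food mean for both sessions preserves any shift between them.

On the way to the camera, that light is mixed with fluorescence from the gut and, in one session, scattered by bacteria. To erase the result, these would have to alter green relative to red by as much as calcium does. A thin bacterial layer attenuates both channels fairly similarly, and local background subtraction around a distinct cell body removes most added light, so the remainder should be small.

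The animal also moves between the alternating exposures. At roughly 0.1 to 0.2 mm per second, it blurs by only 2 to 4 µm within an exposure but can travel tens of micrometres between frames. The cell must therefore be located in each image, as tracking normally does. With this modest aperture, the remaining mismatch should mainly add noise that averages out over six minutes.

Finally, mCherry bleached in the first session could inflate the second session's ratio. However, 1,260 exposures of 20 ms total only about 25 seconds of illumination, shared between the colours at low magnification. Substantial differential bleaching is unlikely, and would show as a decline in the raw red trace.

The on-food session will average exactly 1 by construction, and the food-deprived session will sit persistently above 1. Individual traces will fluctuate with behaviour, but the average should show the increase. Its size reports the change in fluorescence ratio and should not be read as the fold change in calcium concentration.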